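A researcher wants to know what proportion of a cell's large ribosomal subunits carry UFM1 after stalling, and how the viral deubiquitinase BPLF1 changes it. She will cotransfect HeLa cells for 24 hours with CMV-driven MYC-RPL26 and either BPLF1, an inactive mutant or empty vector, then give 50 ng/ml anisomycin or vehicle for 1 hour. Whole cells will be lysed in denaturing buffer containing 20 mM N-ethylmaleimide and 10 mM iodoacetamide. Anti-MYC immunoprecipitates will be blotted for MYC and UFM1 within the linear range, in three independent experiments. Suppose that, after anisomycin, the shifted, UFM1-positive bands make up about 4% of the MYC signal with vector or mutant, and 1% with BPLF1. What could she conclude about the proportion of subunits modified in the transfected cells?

Picture a newly made MYC-RPL26 molecule. It enters the nucleolus and competes with endogenous RPL26 for a place on an assembling subunit. CMV-driven expression supplies extra protein without extra rRNA, so many copies remain unassembled or are degraded, while others are still in immature particles when anisomycin arrives. UFMylation acts mainly on mature large subunits at the ER. The shifted bands therefore probably do come from ribosomes, but whole-cell denaturing lysis adds all the ineligible copies to the denominator.

Degradation limits that free pool, but with continuous overexpression it could easily remain substantial. If, for illustration, half the tag were in mature subunits, 4% would mean 8% of tagged subunits. Active BPLF1 could also rescue free RPL26 from ubiquitin-dependent degradation, lowering the percentage without changing ribosome modification. Explaining the whole drop that way would require about four times more total MYC-RPL26, which her inputs would reveal.

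She can conclude that BPLF1 lowers the modified share of total MYC-RPL26, probably reflecting less UFMylation if inputs are similar. She cannot equate 4% and 1% with proportions of subunits, and they are probably underestimates. For that, she should isolate cytoplasmic ribosomes from sorted transfected cells, keeping the alkylators present, and measure shifted over total endogenous RPL26.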